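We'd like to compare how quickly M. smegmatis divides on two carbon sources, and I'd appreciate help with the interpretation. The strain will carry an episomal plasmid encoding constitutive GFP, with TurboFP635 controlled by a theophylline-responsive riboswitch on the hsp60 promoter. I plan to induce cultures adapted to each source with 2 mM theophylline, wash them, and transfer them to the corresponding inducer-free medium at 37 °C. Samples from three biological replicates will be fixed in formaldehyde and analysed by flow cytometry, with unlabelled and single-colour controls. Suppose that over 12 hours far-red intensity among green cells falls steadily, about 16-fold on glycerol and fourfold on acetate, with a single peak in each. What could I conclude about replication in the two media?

Your readout depends on far-red synthesis stopping at washout. Residual theophylline should be negligible after washing, but the riboswitch could leak. To disguise four doublings as two, leakage on acetate would have to sustain about 20% of the induced level. That is high for this switch, and the decline would flatten towards a plateau, whereas yours is steady.

The media also do more than supply the named carbon source. Tween 80, if you use it against clumping, can supply fatty acid, and cell size can differ between media. Your cultures are already adapted and each is compared with its own starting intensity, so stable size differences cancel, as does any consistent dimming by formaldehyde. Tween would mainly qualify the result as growth in those complete media. Plasmid loss is largely handled by your green gate, and the reporter is stable enough for dilution to dominate.

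You can conclude that the cells underwent about four doublings on glycerol and two on acetate, giving doubling times of roughly three and six hours, provided the intensities are background-subtracted. Replication is therefore about twice as fast on glycerol. The single peaks indicate that the acetate population slows broadly as a whole, with no sizeable non-dividing fraction, although rare arrested cells could go unnoticed.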